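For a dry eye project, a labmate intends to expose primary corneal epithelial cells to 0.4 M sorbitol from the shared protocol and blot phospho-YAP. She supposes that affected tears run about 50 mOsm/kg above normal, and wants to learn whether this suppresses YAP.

Her dose is eight times the supposed rise, since 50 mOsm/kg corresponds to about 50 mM sorbitol. It could even give the opposite answer. HEK293T cells gain YAP phosphorylation at 0.4 M, but HeLa cells lose it, through OXSR1, at the 0.1 M that mimics regenerating mouse colon.

That loss is unproven in primary cornea, and outcomes vary between laboratories. She should therefore check phospho-S127 over total YAP, and CTGF transcripts, against untreated cultures of equal density in the same medium. I recommend starting at 50 mM for 20 minutes.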